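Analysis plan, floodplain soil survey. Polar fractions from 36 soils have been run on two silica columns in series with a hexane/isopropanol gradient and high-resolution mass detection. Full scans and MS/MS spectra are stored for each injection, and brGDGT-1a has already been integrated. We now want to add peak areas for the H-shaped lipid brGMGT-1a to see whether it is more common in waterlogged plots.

We will search the usual late region, roughly 20 minutes after brGDGT-1a. The search would need rethinking on a C18 column with methanol/isopropanol, where brGMGT-1a is expected as a double peak less than a minute behind brGDGT-1a, even though bridged isoprenoid tetraethers run ahead of their unbridged equivalents. Our separation uses silica and hexane/isopropanol, so it is normal phase and the familiar wide spacing applies. We will extract m/z 1019.994, confirm the late peaks from their stored fragment spectra, and integrate them as usual.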